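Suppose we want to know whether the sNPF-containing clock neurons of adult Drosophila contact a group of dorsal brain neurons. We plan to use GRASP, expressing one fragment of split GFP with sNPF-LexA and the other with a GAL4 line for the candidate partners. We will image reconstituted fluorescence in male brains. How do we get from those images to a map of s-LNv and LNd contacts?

GRASP fluorescence appears only where two touching cells each make their fragment. The number of clock neurons able to contribute is therefore the number present multiplied by the fraction expressing the LexA-driven half.

Peptide maps suggest four s-LNvs and two LNds per hemisphere, but cannot supply that fraction. For one sNPF-GAL4 line, detectable labeling of these cells is rare even with a strong, antibody-stained reporter. Whether sNPF-LexA does better has to be measured. If its fraction is tiny, a dark image says little about connectivity, and bright spots may belong to other sNPF neurons.

To estimate the fraction, cross sNPF-LexA to a strong LexAop membrane GFP reporter. Stain about five male brains, fixed at zeitgeber time 20, for GFP, PDF and Timeless. Locate the clock neurons without using GFP, then count how many contain it.

With near-complete coverage, we will confirm expression of the fragment and assign spots only along independently identified clock projections. With almost none, we will validate another driver, such as PDF-LexA for the s-LNvs, before mapping anything.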